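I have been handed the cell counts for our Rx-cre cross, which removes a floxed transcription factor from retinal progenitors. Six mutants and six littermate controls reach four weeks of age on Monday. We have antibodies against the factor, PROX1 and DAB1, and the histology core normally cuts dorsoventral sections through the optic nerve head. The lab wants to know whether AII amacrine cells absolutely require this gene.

To say "absolutely", I need to count where the gene is really gone. Rx-cre can delete completely in nasal retina while leaving a mosaic elsewhere, so the core's usual cut could miss my best tissue. For a cell-autonomous effect, observed loss is roughly true loss times the fraction recombined. If a third of the progenitors escaped, about a third of the AII cells would remain even if the gene were essential.

That means I have to plan before anyone dissects.

1. I will mark the dorsal pole before removing each eye and record left or right. I need both to find the nasal side.
2. I will stain oriented wholemounts for the factor and draw a deletion map before looking at AII numbers. The evidence for a nasal bias is qualitative and limited to one colony, so my own map wins if it disagrees.
3. I will ask the core to cut one eye per mouse nasotemporally, keeping sections at or near the nerve head. Fully deleted nasal retina against control nasal retina, at equal eccentricity, will be my main comparison. Temporal counts get their own column.
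4. I will wholemount the other eye and count one central and one peripheral field of about 0.045 mm² per quadrant. Mean density times retinal area gives the total, but that includes mosaic tissue, so I will keep the quadrant values.
5. I will score bright PROX1 nuclei bordering the inner plexiform layer and confirm any loss with DAB1.
6. If control AII cells still express the factor at this age, I will co-stain the remaining mutant ones. Positive cells escaped Cre. Negative cells would tell me that AII cells can persist without it.

If other cell types change too, I will assess them in every quadrant, since indirect losses need not follow local deletion.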